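A ribosome biochemist would expect any real obstacle on a messenger RNA to show up as a band of stalled ribosomes. From my reading, that's unsafe. The assay needs them to remain attached, and at some obstacles they probably drop off. Those sites look clear until a trapping protein catches the ribosomes there.

Chick embryologists have a similar problem. Their usual indicator of retinoic acid signalling, the gene RARβ, stains well in the trunk but faintly in the late tailbud, where another gene shows that the signal is active. Possibly the two genes answer to different receptors.

Each method carries an unstated condition, and real activity that doesn't meet it looks like nothing.

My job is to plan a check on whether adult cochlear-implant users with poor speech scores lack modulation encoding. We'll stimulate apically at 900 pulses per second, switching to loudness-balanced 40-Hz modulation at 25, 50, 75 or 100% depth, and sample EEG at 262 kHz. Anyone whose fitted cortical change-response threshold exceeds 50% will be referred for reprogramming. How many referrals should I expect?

Too many, I think. My unstated condition is that encoded modulation must also set off a detectable wave when it begins. A good wave at full depth would be like the good trunk staining, proving only that the method works there. And in implant users the change response is usually lost below full depth, even when encoding remains. The reason isn't known, so I can't borrow either explanation. Most fits would be inflated or indeterminate, and we'd blame poor speech scores on a deficit that many might not have.

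I'll test the 40-Hz steady-state response in the modulated portion of those trials instead. That means interpolating from 100 µs before each pulse to 900 µs after, on the opposite mastoid, and adding full-depth runs at 34, 37, 40 and 43 Hz. A phase slope equivalent to 30–50 ms supports a neural source, while a flat one means artifact and an unmeasurable participant. A verified, significant response at 50% or shallower will count as encoding, and I'll record its absence as unresolved.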